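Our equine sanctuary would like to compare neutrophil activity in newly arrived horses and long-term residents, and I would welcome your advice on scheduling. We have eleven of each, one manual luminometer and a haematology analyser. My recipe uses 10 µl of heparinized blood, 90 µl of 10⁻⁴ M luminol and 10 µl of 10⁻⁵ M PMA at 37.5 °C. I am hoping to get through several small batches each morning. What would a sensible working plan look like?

Allow at least 90 minutes of measurement per batch. Your recipe gives about 0.9 µM PMA, at which horse blood takes roughly 50–60 minutes to reach full brightness. The 10–15 minutes quoted for various other mammals might suggest quick half-hour batches, but those would miss the peak and make sluggish samples seem feeble.

Spend the first morning on a few residents, because the timing has had little confirmation in healthy horses. Check that their traces rise and then fall. If the brightest reading comes at or near the finish, lengthen all subsequent runs.

For the main work, put both groups in each batch, count neutrophils, and start within half an hour of bleeding. Pair every tube with a buffer control, keep them warm and dark, and stagger the starts so that each is read every 5 minutes.

Then divide light by neutrophil count and compare the complete traces in a mixed model with horse as a random intercept and autoregressive errors. Check whether age improves BIC, and keep peak and area as secondary measures.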